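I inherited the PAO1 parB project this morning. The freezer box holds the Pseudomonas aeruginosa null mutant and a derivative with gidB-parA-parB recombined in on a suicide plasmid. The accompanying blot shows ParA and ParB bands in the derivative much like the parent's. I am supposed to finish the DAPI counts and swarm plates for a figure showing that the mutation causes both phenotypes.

That derivative is a single crossover, so it still contains the vector, a duplication and the mutant allele. I shouldn't expect even segregation to recover just because the bands match. A blot could miss slight imbalance or altered timing, although the evidence on such failures is thin. I'll build the figure around a restored native locus. If the backbone has sacB, I'll counterselect on sucrose; otherwise I'll rebuild it. After confirming a clean wild-type locus by PCR and sequencing, I'll score parent, mutant, integrant and revertant together. Recovery in the revertant will implicate this region.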